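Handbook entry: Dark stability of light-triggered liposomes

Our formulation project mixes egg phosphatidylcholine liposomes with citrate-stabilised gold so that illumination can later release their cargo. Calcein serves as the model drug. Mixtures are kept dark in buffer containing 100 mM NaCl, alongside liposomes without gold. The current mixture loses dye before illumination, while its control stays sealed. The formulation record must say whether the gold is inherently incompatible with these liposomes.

Writing "inherently incompatible" would blame the gold for damage that may also require salt. The sealed control cannot settle this, because a joint effect disappears whenever either partner is missing.

1. Exchange one liposome batch into buffered sucrose by size exclusion, which removes free dye without introducing NaCl.
2. Make saline and sucrose versions of the same buffer at equal pH. Match both to the measured internal osmolarity to avoid osmotic stress.
3. Follow each in the dark, with and without a fixed dose of gold per lipid. This is the deciding step, since citrate gold can bind fluid phosphocholine membranes in low salt without appreciable leakage.
4. Add Triton to define full release, then compute 100 × (F − Fblank)/(FTriton − Fblank) against the corresponding blank.
5. Repeat without either osmolyte, including an osmotic blank, to exclude sugar protection.
6. Record saline-only release as salt-dependent, which still matters for use in the body. Release in both media means added salt is not required.

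Run this comparison for each formulation, because the evidence covers DOPC and POPC and may not extend to egg lipid mixtures.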